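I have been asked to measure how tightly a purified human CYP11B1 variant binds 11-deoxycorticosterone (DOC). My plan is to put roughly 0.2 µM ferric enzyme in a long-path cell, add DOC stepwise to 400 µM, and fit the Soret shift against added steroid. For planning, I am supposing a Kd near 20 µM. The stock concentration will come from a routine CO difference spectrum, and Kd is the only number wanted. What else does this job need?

This pairing of enzyme and steroid makes me pause. Dithionite only partly reduces DOC-saturated CYP11B1, and a CO assay can then undercount it, most likely because the leftover ferric protein cannot take up CO. If I needed a turnover number, I would form the complex in 5 mM Cymal-5 without substrate, inspect the absolute spectra, and compare the answer with A393 of a DOC-saturated ferric aliquot.

My titration, however, stays ferric from beginning to end, so reduction plays no part in the signal. Could the stock value still get into the fit? It would matter if the enzyme bound enough steroid to deplete the free pool. At 0.2 µM against a Kd around 20 µM, I am about a hundredfold below that range. Even with several times more protein than the label says, free and added DOC would be practically equal. The amount of enzyme merely sets the plateau, which I fit anyway.

I will accept the routine stock value, match solvent additions in the reference cell, and fit ΔA = ΔAmax × [DOC] / (Kd + [DOC]) as usual.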